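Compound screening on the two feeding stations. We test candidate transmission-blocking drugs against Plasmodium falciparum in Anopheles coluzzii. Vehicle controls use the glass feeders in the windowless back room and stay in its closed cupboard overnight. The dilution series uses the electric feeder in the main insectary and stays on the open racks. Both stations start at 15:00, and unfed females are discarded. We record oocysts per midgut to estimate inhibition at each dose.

Give every cup the same lighting from before the meal until the next morning, and run controls and doses at both stations. Anopheles coluzzii kept dark over this period become infected more often and carry more oocysts. Cupboard controls could therefore make an inactive compound on the open racks look effective. A shared start time and removal of unfed females cannot be relied on to prevent this, because the effect occurs even with similar meal sizes.

1. Darken all cups at 12:00, cover them with foil during feeding, and keep them in opaque containers for about 18 hours afterwards. Then resume the 12:12 cycle. Keep the whole sequence, since nobody knows which part matters most.
2. Put vehicle and compound cups in both rooms, in identical enclosures, so that treatment is independent of location. Check temperature and humidity inside, because covers can alter both.
3. Over several feeds, split one cohort and culture between dark and lit cups in one incubator, and compare meal sizes in a subsample. This measures the lighting effect locally. The evidence comes from one laboratory, colony and parasite strain, so its size here may differ.
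4. Model prevalence as binomial and counts as negative binomial, adding zero inflation if needed. Make dose, and lighting where it varies, fixed effects. Make feed and cup random effects, because mosquitoes sharing them are not independent. Inspect each feed separately too.
5. Look for controls with at least 50% prevalence and five oocysts per midgut, since weak infections give imprecise comparisons. Report these values beside efficacy, 100 × (1 − treated/control). Calculate it for both prevalence and intensity, because prevalence saturates.
6. Repeat promising doses screened under the old layout. Expect its back room to have favoured infection, but no model can separate lighting, room and drug when they coincide.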